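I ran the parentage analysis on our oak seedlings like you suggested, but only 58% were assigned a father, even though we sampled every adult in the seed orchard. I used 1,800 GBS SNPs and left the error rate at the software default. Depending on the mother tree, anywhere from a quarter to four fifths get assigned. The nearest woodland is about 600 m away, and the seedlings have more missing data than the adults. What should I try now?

Rerun with a realistic error rate first, but expect much of the gap to be real. Oak pollen easily travels 600 m, and 40% outside paternity is plausible for an orchard. Differences among mothers could reflect position and flowering time, or uneven DNA quality.

GBS often miscalls heterozygotes as homozygotes, so default error rates can reject true fathers. Estimate yours from replicates or mother and seedling mismatches, or try 1%, 3% and 5%. Keep roughly 500 well-spaced SNPs with minor allele frequency above 0.1 and calls in 90% of seedlings, requiring about 8 to 10 reads per genotype. Also set the proportion of fathers sampled to around 0.6, since assuming complete sampling can force false assignments.

The quickest diagnostic is to plot each seedling's rate of opposing homozygotes with its best candidate father against the rate with its mother. Similar, low rates suggest a true father missed by the settings. A good maternal match with no comparable father indicates outside pollen. A poor maternal match means bad data or mixed acorns, especially if they were collected from the ground.

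If failures track missing data, resequence the weakest seedlings. If well-genotyped seedlings remain unassigned, report their share as pollen immigration, and check whether their mothers face the woodland or flower out of step with the orchard. You only need to sample the woodland if you want to identify those fathers.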